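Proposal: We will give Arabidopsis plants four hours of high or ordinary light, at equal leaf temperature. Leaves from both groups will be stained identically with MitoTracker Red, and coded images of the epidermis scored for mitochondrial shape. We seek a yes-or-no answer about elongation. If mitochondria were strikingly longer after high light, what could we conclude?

Review: Lamp heat is the obvious objection, but leaf temperatures are matched. I also considered that even the controls receive a probe. Anything applied to living cells may shift what it reports, which misleads when the control value is taken as natural or a fine difference is interpreted. Here the stained controls might overstate native length, but the authors claim no such value.

MitoTracker Red can make Arabidopsis mitochondria appear larger and more elongated than genetic markers do, so a normal baseline needs unstained reporter plants. It nevertheless reveals strong changes between identically stained groups, including this epidermal response to light. The authors should proceed as written, and could conclude from that result that high light elongates these mitochondria.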